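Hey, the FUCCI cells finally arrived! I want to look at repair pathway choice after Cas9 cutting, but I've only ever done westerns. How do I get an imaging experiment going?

Start with fixed cells and immunofluorescence, which is much like a western on a coverslip. Check which FUCCI version you have: in the original, red is G1 and green is S/G2/M. That leaves DAPI and far-red free, so stain separate coverslips for RAD51 (homologous recombination), 53BP1 (end protection, though not proof of end joining) and γH2AX (damage).

Seed on #1.5 coverslips to reach about 60% confluence. Practise with 10 µM etoposide for an hour and three hours of recovery, which should give RAD51 foci mainly in green cells. Then deliver Cas9 protein with a guide and fix at 4, 8 and 24 hours, including a non-targeting control. A multi-site guide is easiest, because a single target gives only a few foci. Avoid GFP-tagged Cas9, which clashes with FUCCI.

Fix in 4% formaldehyde for 10 minutes, permeabilise in 0.3% Triton for 10, and block in 3% BSA for 30. Apply primary overnight at 4°C (try 1:500), then Alexa Fluor 647 secondary at 1:1,000 with DAPI for an hour, washing with PBS between steps. Skip methanol and pre-extraction, which can wipe out FUCCI.

Ask your imaging facility to help set up short z-stacks at 40x or 63x with constant exposures. Count foci in CellProfiler, aiming for 100 nuclei per colour per condition in each of three experiments.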